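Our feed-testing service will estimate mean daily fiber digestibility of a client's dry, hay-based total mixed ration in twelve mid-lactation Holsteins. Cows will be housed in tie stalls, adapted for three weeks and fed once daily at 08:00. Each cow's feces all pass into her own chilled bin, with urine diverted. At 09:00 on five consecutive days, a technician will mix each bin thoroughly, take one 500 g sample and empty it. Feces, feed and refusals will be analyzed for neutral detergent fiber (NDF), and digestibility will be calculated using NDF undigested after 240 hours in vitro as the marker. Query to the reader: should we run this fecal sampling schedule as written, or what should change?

The laboratory will give me NDF and undigested NDF concentrations in a 500 g sample, and I need their ratio to represent everything a cow excretes over a day. A fixed 09:00 sampling time catches my attention, because with once-daily feeding, fecal composition can cycle, and a rectal grab at the same hour would repeat the same bias five times. But this sample comes from a bin holding all her feces since the previous morning. Every defecation contributes in proportion to its mass, so the clock time only sets the boundary between collections.

Could the bin's contents change or be misrepresented before analysis? Continued fermentation would remove digestible fiber and inflate apparent digestibility, but chilling and daily emptying leave little opportunity for that. Urine is diverted, and thorough mixing deals with layering, so 500 g is ample. I do not need the bin's weight, since the marker supplies the estimate of fecal output.

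Next I consider whether those five days represent the ration. Three weeks is adequate adaptation, and five consecutive days will smooth ordinary fluctuations in intake and passage. The hour between feeding and emptying is immaterial at steady intake. Cows can sort a dry, hay-based mix, but refusals are being analyzed, so the calculation can use what each cow actually ate. Twelve cows give reasonable replication for a single ration mean.

That leaves the marker itself. Incomplete recovery would shift the estimate, but 240-hour undigested NDF is well suited to a forage-rich ration, where it is plentiful enough to measure reliably. Any remaining analytical error would be the same however often the bins were sampled.

I would run the fecal sampling schedule as written. Each sample is already a mixed, complete 24-hour collection, and I am confident that five of them per cow will represent mean daily fecal composition well.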